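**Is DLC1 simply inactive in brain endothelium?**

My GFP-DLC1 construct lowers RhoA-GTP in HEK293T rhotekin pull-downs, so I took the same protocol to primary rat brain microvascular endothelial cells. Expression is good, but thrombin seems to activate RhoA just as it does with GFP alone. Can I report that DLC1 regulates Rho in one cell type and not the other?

**Best answer**

You can't say that yet. In endothelium, DLC1 can shut down Rho activation at the bottom of the cell while the lysate still shows a strong response. Success in HEK293T doesn't validate the pull-down for your cells.

Look at that surface directly with total internal reflection fluorescence (TIRF) and dT-2xrGBD. This sensor gathers wherever endogenous Rho is active but doesn't brighten, which is why you need the thin optical section.

Express it at a low level with GFP, GFP-DLC1 or catalytically dead DLC1, in cells equally dense on fibronectin-coated glass. Lock the focus and angle, then capture frames every 10 seconds for 3 minutes before thrombin and 12 after. Subtract background, normalize each footprint's mean intensity to its own prestimulus average, and compare at 2 minutes over at least three independent runs. Check for contraction artifacts using cell outlines, vehicle and an inert membrane marker.

If both controls rise and wild-type stays flat, your blot missed local inhibition. The evidence for this behavior is limited and comes from overexpression, so pilot it in your rat cultures.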